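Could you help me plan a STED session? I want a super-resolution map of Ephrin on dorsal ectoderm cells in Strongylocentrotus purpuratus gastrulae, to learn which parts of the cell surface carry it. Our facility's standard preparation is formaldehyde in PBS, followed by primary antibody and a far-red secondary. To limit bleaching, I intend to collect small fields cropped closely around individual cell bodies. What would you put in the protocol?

Fix the embryos in PEM, a cytoskeleton-stabilizing buffer, because that choice matters more than the extra resolution. With PEM, most visible Ephrin in dorsal ectoderm lies on cytonemes, actin-containing threads that run from the basal surface into the blastocoel. Limited, qualitative evidence indicates that ordinary buffered formaldehyde and cold methanol fail to show them. The correct tissue still stains, so your facility's preparation could give you a sharp, believable map of cell bodies alone.

1. Take the recipe from an established sea urchin protocol. The fixative is conventionally formaldehyde in PIPES, EGTA and magnesium. Twenty minutes in a modified PEM works, but do not assume that every version is equivalent.
2. Put part of the same batch through the facility's fixative. The effect is known for one Ephrin antibody in your species, and this lets you see how yours behaves.
3. Wash in PBS, block and stain for Ephrin. Add phalloidin to confirm that labeled threads contain actin.
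4. Find the basal surface by DIC, and take confocal sections through the ectoderm in profile before moving to STED. Use identical settings for both preparations.
5. Widen your fields. The threads are only 0.1–0.2 µm across but reach 15 µm in length, so a close crop would cut them off.
6. Image ventral ectoderm as your negative control. It has cytonemes without Ephrin.
7. If phalloidin reveals no threads either, examine live embryos expressing membrane GFP or Lifeact-GFP before deciding that they are absent.

Living embryos have these threads, so you are not manufacturing them with the buffer. Routine fixation might destroy them, or it might leave them standing with their Ephrin extracted or masked. Higher resolution would recover the signal in neither case, so build your STED map from the PEM embryos.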